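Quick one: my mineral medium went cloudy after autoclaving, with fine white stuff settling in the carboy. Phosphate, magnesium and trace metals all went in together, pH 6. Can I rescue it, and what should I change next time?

You can probably rescue it, although I'd remake it for any quantitative run. The solid is almost certainly magnesium and trace metal phosphates, plus calcium phosphate if your recipe has calcium. These form readily when heated at pH 6.

To check, acidify a well-mixed 10 mL sample to about pH 3. Mineral precipitate should clear within minutes. If it doesn't, look for cells under the microscope and remake the batch.

If it clears, stir sterile 1 M sulfuric acid into the cold carboy until the solid dissolves, usually around pH 3 to 4. Use it as an acidic feed and let the reactor's pH control compensate. For flasks, readjust slowly to pH 5 and check that it stays clear. Don't filter or decant the cloudy medium, since you would lose metals and could change the limiting nutrient.

Next time, I'd do the following:

- Autoclave the phosphate and ammonium salts together, and the sugar separately.
- Add separately sterilised magnesium sulfate and calcium stocks after cooling, one at a time with stirring.
- Add trace metals and vitamins last, through a 0.2 µm filter, keeping the metal stock acidic or chelated with EDTA.

For large carboys, filter-sterilising the complete medium is often easier. If it clouds even without heating, lower the pH to 5 or below.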